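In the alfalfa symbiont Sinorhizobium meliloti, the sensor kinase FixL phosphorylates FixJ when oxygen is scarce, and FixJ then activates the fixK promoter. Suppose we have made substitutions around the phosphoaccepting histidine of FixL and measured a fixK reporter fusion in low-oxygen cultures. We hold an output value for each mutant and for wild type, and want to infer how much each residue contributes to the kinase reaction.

Let a be kinase activity relative to wild type, and p the phosphorylated fraction of FixJ. In a simple model, phosphorylation at rate ak(1 − p) balances removal at rate dp, where k and d are rate constants. Thus p = ak/(ak + d).

Let fractional reporter output be Y = p/(K + p), with K the half-saturation point. Whenever p greatly exceeds K, Y approaches 1 regardless of a. Normal output therefore places only a lower bound on activity. Replicates refine Y and blots measure abundance, but neither recovers a from this plateau.

We must instead measure something proportional to a. For purified FixL incubated with [γ-32P]ATP at low oxygen, background-subtracted label per protein initially follows L = avt, where v is the wild-type rate and t is time. Hence:

a = mutant slope / wild-type slope.

Obtain these slopes at least three times by SDS-PAGE, autoradiography and Coomassie staining, with a histidine-to-alanine negative control. Stay within the linear period, because labeling also plateaus. Choose a cutoff beyond wild-type variation, such as an arbitrary 0.5. If the confidence interval for a lies below it, the residue is important even when Y is normal.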